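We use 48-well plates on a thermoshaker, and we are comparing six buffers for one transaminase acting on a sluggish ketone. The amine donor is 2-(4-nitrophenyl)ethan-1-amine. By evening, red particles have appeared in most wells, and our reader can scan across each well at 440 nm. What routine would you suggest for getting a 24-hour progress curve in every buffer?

Cover the plate tightly with optically clear adhesive film and shake it face down, so the reactions wet the adhesive. Particles that would otherwise cloud the wells and spoil quantification form a transparent coating there. Scan face up through the film at baseline and every time point, then resume shaking face down. Do not resuspend or reseal, since the coating is your cumulative record. Your format needs its own validation, so check for leaks and establish the linear range with fully reacted pyruvate standards at the same volume in each buffer.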